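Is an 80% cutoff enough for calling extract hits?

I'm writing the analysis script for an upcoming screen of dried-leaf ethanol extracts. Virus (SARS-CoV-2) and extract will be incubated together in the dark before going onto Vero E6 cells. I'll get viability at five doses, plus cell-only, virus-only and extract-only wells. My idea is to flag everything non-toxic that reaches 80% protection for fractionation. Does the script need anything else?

It may need a column for pheophorbide A. Leaf extracts commonly contain this chlorophyll derivative, and well under one percent by weight can get a sample past your cutoff unaided.

Experience with it is mixed across labs, so have your bench colleagues measure it in the top extracts (HPLC, 650 nm) and assay a pure standard at corresponding concentrations. Ask for identical handling plus one completely shielded plate. Light during pipetting might contribute to its potency despite dark incubation, although that is unproven. If shielding matters, they should standardize the lighting.

If the normally handled standard is inactive, keep your script. If it's active, obtain pigment contents throughout and code this:

1. Calculate observed protection as (sample − virus-only) / (cell-only − virus-only).
2. Fit the standard's curve using three independent experiments.
3. Evaluate it at extract dose × pigment mass fraction.
4. Mark predictions near 100% for further dilution.
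5. Test whether observed exceeds predicted at non-toxic doses, adjusting for multiple testing.

Flag extracts that pass both this test and your cutoff, and fractionate first those that pass again in a new experiment.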